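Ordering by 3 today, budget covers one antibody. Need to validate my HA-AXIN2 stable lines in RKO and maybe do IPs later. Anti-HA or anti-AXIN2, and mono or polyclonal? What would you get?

Get a monoclonal anti-HA. I'd choose Cell Signaling's rabbit clone C29F4, which works well for both westerns and IP. It identifies your transgene directly, with parental RKO as a clean negative control, whereas AXIN2 antibodies are more variable. Order it unconjugated so it can do both jobs.

Start at 1:1,000 overnight at 4°C on 30 µg of lysate and look for a band around 95 to 100 kDa. For IP, use about 1:50 with 0.5 to 1 mg of lysate in a mild NP-40 buffer and protein A beads, with parental lysate in parallel.

If it's out of stock, rat 3F10 is excellent, provided you have anti-rat secondary and protein G. Mouse 16B12 is a good choice if you'll be probing IPs with rabbit antibodies against binding partners. Anti-AXIN2 is only the better buy if you must compare with endogenous protein, in which case get a knockout-validated monoclonal. Otherwise, qPCR will give you a rough measure of overexpression.

AXIN2 turns over quickly, so don't discard a line over a faint band. Treating overnight with 1 to 5 µM XAV939, a tankyrase inhibitor, should stabilize it, as should four hours of 10 µM MG132 if that's what you have. A transient transfection of the same plasmid makes a handy positive control for the first blot.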